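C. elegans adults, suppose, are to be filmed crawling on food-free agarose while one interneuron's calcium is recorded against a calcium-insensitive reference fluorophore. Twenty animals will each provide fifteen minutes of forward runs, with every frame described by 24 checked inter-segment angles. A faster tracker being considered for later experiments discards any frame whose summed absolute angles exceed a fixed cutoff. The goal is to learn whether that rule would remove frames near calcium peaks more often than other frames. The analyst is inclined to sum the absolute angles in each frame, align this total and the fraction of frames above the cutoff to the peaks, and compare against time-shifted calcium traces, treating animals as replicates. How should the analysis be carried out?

Summing absolute angles throws away the direction and position of each bend, so a deep head swing and a moderate whole-body wave could produce the same total. That would worry me if the aim were to learn which posture the neuron encodes. But the tracker discards frames on exactly this total, so any postural change that leaves it unaltered cannot affect which frames are lost. The mean total could stay flat while its upper tail grows near peaks, but the fraction above the cutoff captures that directly.

Could bending itself create apparent calcium peaks? A bend can move the neuron out of focus or deform it, changing its brightness just when the total is high. Those changes scale both fluorophores by roughly the same factor, however, so they largely cancel against the reference. The angles have also been checked, which makes tracking failures an unlikely source of extreme totals.

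Next I wonder about chance alignment. Posture and calcium both change smoothly, so neighbouring frames are far from independent, and a frame-by-frame test would exaggerate significance. Shifting the calcium trace keeps that smoothness while breaking its timing relative to posture. A perfectly regular gait could stay aligned after shifting and conceal a real association, but crawling drifts in phase over fifteen minutes, and varied shifts sample the whole cycle anyway. Using the twenty animals as replicates also stops one unusually curved worm from posing as thousands of observations.

Finally, the indicator lags the neuron's activity, so the deepest bends might precede the fluorescence peak. The aligned time course would display that as an offset, and the frames around the measured peak are the ones later experiments stand to lose.

I am confident that the analysis should go ahead as proposed. Sum the absolute angles in each frame, align the total and the fraction above the cutoff to the calcium peaks, and compare both with the time-shifted traces, treating animals as replicates.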